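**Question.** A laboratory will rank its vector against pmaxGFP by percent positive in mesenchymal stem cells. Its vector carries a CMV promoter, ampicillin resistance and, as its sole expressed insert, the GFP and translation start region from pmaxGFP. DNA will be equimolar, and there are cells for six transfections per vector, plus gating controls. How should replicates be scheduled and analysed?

**Model answer.** A threshold count reflects detectability as well as frequency, and replication cannot remove an incidental advantage in detectability. Such an advantage arises when reporters differ: pmaxGFP's protein yields brighter cells and more positives than even its relative TurboGFP, flattering the kit backbone. Here, however, both vectors carry the same coding sequence and start context, so a reproducible difference belongs to the vectors.

The ordinary design is therefore sound. Transfect both in duplicate on three separate days, gating on a nonfluorescent plasmid. Average the duplicates, calculate within-day ratios of percent positive and intensity, and treat the days as the three replicates.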